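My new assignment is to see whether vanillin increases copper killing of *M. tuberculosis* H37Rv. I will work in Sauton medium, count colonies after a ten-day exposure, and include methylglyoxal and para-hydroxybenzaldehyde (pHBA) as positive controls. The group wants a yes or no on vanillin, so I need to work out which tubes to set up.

Dosing everything alike is tempting, but even my controls need different handling. Methylglyoxal sensitizes when added with copper, and pHBA when added 24 hours ahead. Going by others' experience, reversing that makes methylglyoxal protect and pHBA seem to. Vanillin resembles pHBA, but that doesn't tell me its timing, and one wrong guess could produce a false no.

I'll give each control its proven schedule and split the culture for nontoxic vanillin, early or simultaneous, with a shared copper addition and matched controls. If neither arm works on repetition, I'll vary dose and lead time before answering.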